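Troponin exchange is intended to replace a heart muscle regulator with a phosphate-free version. After a cold night with ATP, however, the muscle's troponin can carry unexpectedly high phosphate, probably because kinases remaining in the tissue modify the newcomer.

Similarly, a protease left in denaturant for isotope labelling can digest itself, perhaps because some molecules stay active while others unfold. Pieces needed for the analysis go missing. Both procedures give time to enzymes assumed to be idle.

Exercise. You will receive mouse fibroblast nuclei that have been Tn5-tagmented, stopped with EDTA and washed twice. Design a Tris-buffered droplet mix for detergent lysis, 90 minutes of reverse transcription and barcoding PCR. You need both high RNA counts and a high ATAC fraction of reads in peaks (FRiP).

Solution. Once again a supposedly silenced enzyme may accompany its substrate into a lengthy incubation, where it can make new products. Tn5 matches the kinases and protease, and DNA released by lysis is its substrate. Magnesium probably reawakens it, inflating off-peak reads and obscuring real sites. Unlike those cases, there is a second suspect, free adapters acting as primers, which has its own suppressor.

Choose 4 mM MgCl₂, which recovers more RNA than 2 mM but, alone, lowers FRiP. Include 1 µM unamplifiable duplex as a decoy for Tn5, and 0.5 µM 3′-blocked complementary oligonucleotide to occupy the adapters. Added before encapsulation at these final concentrations, they bring FRiP near the 2 mM level while preserving RNA yield.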